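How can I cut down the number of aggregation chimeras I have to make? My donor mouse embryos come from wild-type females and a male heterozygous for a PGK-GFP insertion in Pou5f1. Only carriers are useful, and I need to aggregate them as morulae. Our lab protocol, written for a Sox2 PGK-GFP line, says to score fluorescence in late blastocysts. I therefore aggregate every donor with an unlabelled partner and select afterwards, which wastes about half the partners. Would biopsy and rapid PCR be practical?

Look at your morulae before trying biopsy, because you can probably sort them already. Your protocol's late scoring time need not apply to every PGK cassette. Onset can follow strong zygotic transcription of the gene in which the cassette sits. Sox2 reaches that point in blastocysts, whereas Pou5f1 does so around the 8-cell stage, a day or more earlier.

Put some donors in separate drops and image them from eight cells through the morula stage, with wild-type embryos at identical settings. Genotype them afterwards and calculate d, the fraction of carriers you detected, at each time. Your expected green fraction is 0.5 × d. Choose the first time at which carriers stand clearly apart and about half the embryos are positive, then aggregate only those. The first faint signal may come too early for reliable picking.

Do keep that pilot, since the link to host timing is qualitative and brightness varies with cassette design. Also, do not read GFP in the chimeras as a map of Pou5f1 expression. Similar onset does not establish a matching spatial pattern.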